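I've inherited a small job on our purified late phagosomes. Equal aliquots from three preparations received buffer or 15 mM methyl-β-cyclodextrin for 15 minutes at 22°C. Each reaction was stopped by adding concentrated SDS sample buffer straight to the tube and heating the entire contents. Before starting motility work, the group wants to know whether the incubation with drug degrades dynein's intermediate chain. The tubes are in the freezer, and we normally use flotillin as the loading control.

Is flotillin a fair denominator? It causes trouble when phagosomes are extracted and then separated from the surrounding liquid. About half their flotillin and Rab7 can leave with the supernatant, while dynein remains bound in a less clustered state. The ratio then roughly doubles with no motor gained. Reports of that behavior are mixed, so for washed phagosomes I would check retention per bead.

These reactions, though, were heated whole. Nobody removed a supernatant. Any flotillin that left the membrane is still in the tube and will run in the same band as the flotillin that stayed. Extraction cannot shrink my denominator, so I'll normalize as usual.

1. I'll warm and mix the samples, then load equal volumes, keeping each treated sample beside its own control so that they share transfer conditions.

2. I'll include a dilution series of one control to find an exposure where both proteins respond linearly.

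3. I'll probe for the intermediate chain and flotillin. As on any degradation blot, I'll look below both bands for fragments and confirm that the loading control is intact and steady.

4. I'll subtract local background and divide full-length intermediate chain by flotillin in each lane.

5. I'll divide each treated ratio by its paired control ratio, then report all three values with their mean and spread.

A value near one without new fragments would mean that the drug causes no detectable degradation. A reproducible decrease, especially with smaller bands appearing, would point to breakdown.

I'll label the result as intact intermediate chain in the whole reaction. Whether the motor is attached, clustered or able to move cargo is a matter for the later experiments. For today's question, the ordinary flotillin correction is right.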